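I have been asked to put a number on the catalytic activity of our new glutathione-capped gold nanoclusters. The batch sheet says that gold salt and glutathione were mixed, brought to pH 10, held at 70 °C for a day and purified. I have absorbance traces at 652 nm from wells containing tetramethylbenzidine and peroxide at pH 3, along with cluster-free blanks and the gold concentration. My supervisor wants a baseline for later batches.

Would this batch make a misleadingly low baseline? That would be a worry if it had been heated at the mixture's natural pH of about 2, which leaves clusters with roughly a thirtieth of the activity they reach in base. The sheet shows pH 10 before heating, however, so that loss does not apply. The wells were also suitably acidic. I have no reason to remake anything. I will fit the early straight portion of each trace, subtract the blank slope, and report the rate with the gold concentration and assay conditions.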